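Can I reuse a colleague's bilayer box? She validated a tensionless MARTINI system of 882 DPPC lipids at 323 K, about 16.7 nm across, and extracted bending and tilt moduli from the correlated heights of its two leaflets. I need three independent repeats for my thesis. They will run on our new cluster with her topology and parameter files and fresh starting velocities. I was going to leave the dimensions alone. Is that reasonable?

Yes, keep her box. An inherited size becomes a problem when a change of force field or composition lowers qd, the wavevector beyond which the leaflets cease to move together. Taking DPPC into CHARMM36, for instance, lowers it from roughly 1.1 to 0.82 nm⁻¹, and approaching 5% precision then calls for around 1,800 lipids and longer trajectories.

You are using her topology and parameters at the same temperature, so qd is unchanged and her validation applies. Your first four wavevector magnitudes are about 0.38, 0.53, 0.75 and 0.84 nm⁻¹. Each lies under the MARTINI cutoff of 0.9qd ≈ 0.99 nm⁻¹, leaving enough points for three parameters.

Let each repeat lose its memory of the starting frame, then sample for as long as she did. Obtain C = Re⟨h₊h₋*⟩ from the Fourier amplitudes of the two surfaces and make the usual fit, L²q⁴C/kT = (1/κ + q²/κθ)[1 − (q/qd)⁴], where L is the box width and both moduli and qd are adjustable. Report the results as MARTINI values, with the spread across repeats.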